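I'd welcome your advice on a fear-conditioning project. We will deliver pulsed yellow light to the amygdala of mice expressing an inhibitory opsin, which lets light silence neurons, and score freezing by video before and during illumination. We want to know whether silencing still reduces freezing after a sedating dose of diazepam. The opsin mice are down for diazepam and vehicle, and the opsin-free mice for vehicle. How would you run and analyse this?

Add opsin-free mice on diazepam. In the open field, mice given the dopamine blocker raclopride at 1 mg/kg move more during green pulses to the ventral hippocampus even without an opsin, unlike undrugged controls. That isn't established for diazepam or freezing, but similar stirring would pass for reduced fear.

Test both groups under both treatments, balancing order and matching light and previous exposure. Score light-on minus baseline seconds frozen per minute. Within each treatment, subtract the control mean from the opsin mean and calculate a confidence interval.

Also give spare opsin-free mice two tethered diazepam sessions, with and without the laser, counterbalanced and scored over the same minutes. If freezing falls more, or rises less, with light, try shielding the fibre connections and retest. If it falls equally, keep comparisons time-matched and vary light onset.

"How much can I trust all that, and what if shielding does nothing?"

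Shielding is an unproven fix. The subtraction accounts for nonspecific movement without removing it, provided the effects add. If shielding fails, carry on with the drugged controls as your reference, and claim persistence only if freezing falls reliably further in drugged opsin mice.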